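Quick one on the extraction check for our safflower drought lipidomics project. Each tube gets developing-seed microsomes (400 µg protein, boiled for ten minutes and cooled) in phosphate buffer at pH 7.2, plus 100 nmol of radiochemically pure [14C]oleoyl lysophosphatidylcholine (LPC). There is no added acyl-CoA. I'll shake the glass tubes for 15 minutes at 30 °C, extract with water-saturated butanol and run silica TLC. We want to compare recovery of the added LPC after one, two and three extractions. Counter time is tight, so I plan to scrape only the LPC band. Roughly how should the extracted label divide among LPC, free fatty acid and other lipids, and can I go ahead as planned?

Counting a single band works as long as the label stays in LPC, so I need to consider what could move it in fifteen minutes. Live safflower microsomes would readily do so. Leaving out acyl-CoA would not fully protect the substrate, since endogenous donors and transacylation could make phosphatidylcholine, while lysophospholipases could release oleate. These membranes have been boiled for ten minutes, though, which should disable those enzymes. Some small secreted phospholipases tolerate boiling, but I have no good reason to expect appreciable heat-stable activity against LPC here.

Could the chemistry alone do it? Ester hydrolysis is very slow at pH 7.2 and 30 °C. The acyl chain can migrate between glycerol positions, but both isomers are still LPC and ordinarily run together on silica. Oleate has just one double bond, so oxidation should be negligible over this interval. Neutral butanol should not transesterify it appreciably without a catalyst, and the starting material brings no labelled impurities.

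I also wonder about physical losses. With 100 nmol of LPC and 400 µg of denatured protein, some label could stay with the aggregates, at the interface or in the aqueous phase. But water-saturated butanol extracts lysolipids well, and whatever the first pass leaves behind is exactly what the comparison is meant to measure. Those losses would change the amount recovered without changing its chemical identity.

Finally, would counting other bands alter the choice of extraction number? Every tube gets the same incubation, so a percent or two of conversion would lower all three recoveries about equally. The quantity of interest is intact LPC, and its band measures that directly.

I expect at least 95% of the extracted label in LPC, probably about 98%, with around 1–2% or less in free fatty acid and only traces in other lipids. I am confident in that overall pattern. Go ahead as planned and scrape only the LPC band.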